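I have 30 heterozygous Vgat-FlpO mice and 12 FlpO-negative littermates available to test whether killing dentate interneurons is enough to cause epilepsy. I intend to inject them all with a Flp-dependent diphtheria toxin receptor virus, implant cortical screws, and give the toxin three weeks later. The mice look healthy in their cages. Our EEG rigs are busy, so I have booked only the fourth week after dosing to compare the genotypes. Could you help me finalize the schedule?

The most valuable changes are to leave some carriers unablated and to record before dosing. Vgat-FlpO heterozygotes that look healthy can have spontaneous seizures after injection and implantation alone. Allow for this in roughly half of them, at rates that can resemble those several weeks after ablation. Your design could therefore show a genotype difference even if ablation did nothing. The evidence comes from one colony, and the roles of the insertion, surgery, and other mutations are unsettled, so measure your own background.

1. Randomize the carriers within litters to receptor virus plus toxin, receptor virus plus saline, or reporter virus plus toxin. Operate on them identically. These groups form your primary comparison. Report the negative littermates separately.

2. After two weeks of recovery, record continuous video-EEG for at least a week. At r seizures daily, the chance of seeing none in T days is exp(−rT). A mouse averaging one seizure a week has about a 37% chance of a blank week, and more if seizures cluster, so extend the baseline when events are scarce.

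3. Keep recording through dosing and for at least four weeks afterward. Widespread ablation can provoke severe early clusters, followed by a lull and only a modest later excess. Your booking would miss the clearest effect. Run balanced batches if rigs are scarce.

4. For each week, subtract each mouse's baseline seizure frequency from its current frequency. The effect is the mean change in ablated carriers minus the mean change in control carriers.

5. Check that both control groups stay stable through dosing, and whether baseline frequency predicts the response.

If your mice seize before dosing, the strongest available conclusion is that ablation worsened epilepsy. Confirming cell loss will not alter that. Also acknowledge that prolonged early seizures may themselves contribute to later ones.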